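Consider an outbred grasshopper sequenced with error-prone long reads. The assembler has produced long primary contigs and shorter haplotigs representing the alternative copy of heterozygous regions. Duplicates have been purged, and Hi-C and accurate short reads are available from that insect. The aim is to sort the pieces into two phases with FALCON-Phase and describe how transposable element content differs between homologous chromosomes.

Take a haplotig of length L whose outermost matches to the primary begin at s and finish at e. Default mincing retains e − s bases and therefore discards s + (L − e).

An insertion between matches can be bridged by chaining. A terminal insertion has no match beyond it, so chaining cannot help. Summed over a structurally diverse genome, such ends can reach tens of megabases, enriched for the very differences being sought.

The loss becomes zero when s = 0 and e = L. Edit the placement script to write those haplotig coordinates, leaving the primary coordinates as aligned, then mince and phase.

Two further rules follow. First, heterozygous k-mers occur at half the homozygous read depth, so discarded alleles enlarge the missing half-depth peak in Merqury. Compare the input with both phases pooled, expecting almost no growth. Second, pseudohaplotypes share primary sequence wherever no haplotig exists, which conceals differences. Compare unzip-style haplotigs against phased primaries instead.

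This argument guarantees only retention. Experience with the edit is limited, so test the position of important ends with spanning reads.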